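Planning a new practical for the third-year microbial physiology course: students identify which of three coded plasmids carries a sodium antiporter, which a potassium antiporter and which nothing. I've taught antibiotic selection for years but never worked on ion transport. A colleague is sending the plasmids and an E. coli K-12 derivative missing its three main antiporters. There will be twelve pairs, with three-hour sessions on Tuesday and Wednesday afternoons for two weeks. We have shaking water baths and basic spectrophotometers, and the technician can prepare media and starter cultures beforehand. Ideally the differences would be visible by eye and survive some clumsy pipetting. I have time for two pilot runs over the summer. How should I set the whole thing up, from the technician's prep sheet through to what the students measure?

I'd use spot plates for a first identification, with liquid endpoint cultures for confirmation and numbers. The sodium antiporter should rescue growth on high NaCl, while the potassium antiporter should rescue it at pH 8.0 without added KCl. Added potassium lets even the empty-vector strain grow at that pH, and going to 8.5 can stop a real positive. The potassium test is fussier, so concentrate your pilots there, and ask your colleague for their working conditions, antibiotic and inducer. Check that their sodium antiporter doesn't also carry potassium.

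The technician's sheet should cover the following:

- The base medium contains 10 g tryptone and 5 g yeast extract per litre, plus antibiotic and 15 g agar for plates. Ordinary LB can inhibit this strain and select suppressors.
- Control medium is base at pH 7, and sodium medium adds 6.5 g KCl per litre and 0.2 M NaCl.
- Potassium test medium is base with 100 mM HEPES (23.8 g free acid per litre), brought to pH 8.0 with Tris base. The tryptone and yeast extract supply the potassium. Add sterile buffer after autoclaving, and never adjust with NaOH or KOH.
- Each week needs fresh overnights in control medium from frozen stocks, diluted to OD600 1.0 and coded. Allow 30 plates and 50 tubes containing 5 mL of each medium, with inducer if required.

In the first pilot, try 0.1 to 0.4 M NaCl, and small pH steps from 7.5 to 8.5 with and without 6.5 g KCl per litre, since some antiporters may need it. Choose the mildest condition that separates the strains, checking agar separately because it may behave differently from broth. In the second, rehearse the best conditions with deliberate twofold inoculum errors. Keep the same ingredient batches for class, as trace cations vary. If potassium rescue remains weak, substitute a known result for that part of the exercise.

On the first Tuesday, students spot 5 µL of four tenfold dilutions of each strain on duplicate plates and incubate at 37 °C. On Wednesday, they photograph them, score the last dilution growing and propose identities. Have the technician refrigerate slow plates after 48 hours.

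Early in the second Tuesday session, they test their predictions by inoculating nine tubes at 1:100 for a full 24 hours of shaking, since rescued cultures can start slowly. On Wednesday, they read OD600, express growth relative to control medium and pool the class data. Growth at pH 8.0 takes priority in the key and marks the potassium antiporter, which may also rescue on NaCl. Rescue on NaCl alone marks the sodium antiporter, and the empty vector grows only in control medium.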